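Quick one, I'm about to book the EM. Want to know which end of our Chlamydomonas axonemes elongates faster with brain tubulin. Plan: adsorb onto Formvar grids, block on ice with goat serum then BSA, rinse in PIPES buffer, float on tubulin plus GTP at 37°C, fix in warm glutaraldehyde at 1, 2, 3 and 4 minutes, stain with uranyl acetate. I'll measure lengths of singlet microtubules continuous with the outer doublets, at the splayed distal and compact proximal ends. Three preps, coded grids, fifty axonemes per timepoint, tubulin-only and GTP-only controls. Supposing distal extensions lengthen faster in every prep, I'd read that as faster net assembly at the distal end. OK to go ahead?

The comparison rests on telling the ends apart and recognising new growth. Chlamydomonas axonemes tend to splay distally and remain compact proximally, which gives you a marker independent of extension length. Native microtubules could be mistaken for growth, particularly a protruding central pair or the singlet tips of the A tubules. However, requiring continuity with outer doublets excludes the central pair, and the GTP-only control reveals existing singlets. Any fixed starting length also drops out when you compare lengthening over time.

Spontaneously nucleated microtubules could settle near an end, but the tubulin-only control shows how common they are, and the continuity requirement should reject most chance overlaps. Serum might carry calcium or other inhibitors of assembly, but the BSA step and PIPES rinse should remove most of that, and both ends then share the same solution. Doublets tolerate blocking on ice, and a grid should warm within seconds on the drop, so any lag should be brief and common to both ends.

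Losing polymer during processing would matter, but warm glutaraldehyde avoids cold depolymerisation and stabilises the extensions before staining. Breakage would probably affect longer extensions most, shrinking a distal advantage. Contact with the film could obstruct some growth, although blocking limits sticking. The compact proximal end may also start fewer microtubules, but following the lengths of visible extensions over four timepoints largely separates elongation from the frequency of initiation.

Finally, proximal growth may be slight if the tubulin concentration is low. That would limit conclusions about association and dissociation constants, but you are claiming only faster net assembly under these conditions. A distal advantage would also fit the doublets having their plus ends at the tip.

I would book the EM and go ahead as planned. If distal extensions lengthen faster in all three preparations, I would be confident in your reading, with little risk that an artefact produced the difference.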